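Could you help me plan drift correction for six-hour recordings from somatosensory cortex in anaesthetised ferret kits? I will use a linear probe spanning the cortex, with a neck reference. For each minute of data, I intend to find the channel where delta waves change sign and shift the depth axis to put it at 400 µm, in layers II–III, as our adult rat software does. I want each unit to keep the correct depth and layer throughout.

Your output could look stable while every depth is wrong. In urethane-anaesthetised rat hindlimb cortex, the crossing sits near 400 µm in adults but at 750–900 µm, in layers IV–V, in two-week-olds, where it is also indistinct. Kits need not match either.

Record two or three age-matched kits in your area and anaesthetic state. Measure from pia to sign change, and identify the layer from dye tracks, allowing for shrinkage. If the crossing proves clear and steady, anchor your correction at that measured depth. Otherwise, track drift from spikes and assign layers histologically.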